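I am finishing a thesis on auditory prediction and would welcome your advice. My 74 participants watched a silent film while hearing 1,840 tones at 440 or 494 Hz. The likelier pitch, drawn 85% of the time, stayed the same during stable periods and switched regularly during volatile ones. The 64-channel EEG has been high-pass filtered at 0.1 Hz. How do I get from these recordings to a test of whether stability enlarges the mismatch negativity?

Your most consequential choice is how much repetition a trial needs before it counts. Many scripts demand five identical tones, which would give you around 60 deviants per period type before rejection. That is plenty for the overall mismatch. Its modulation is smaller and about twice as noisy, though, and your filter leaves drift in, so a real effect could go undetected.

1. Commit to a two-tone history as the main analysis. Deviants are changes following at least two identical tones, and standards are the third tones of runs. This nearly doubles the deviants.
2. Tally the surviving trials in all four cells.
3. Test stable (deviant − standard) minus volatile (deviant − standard), including central electrodes at and shortly before 200 ms.
4. Repeat with five tones. If the effect is similar but its interval widens, suspect inadequate power, however strong the overall mismatch looks.
5. Equate preceding run lengths across periods to see whether repetition alone accounts for the effect.

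The case for two comes from a single paradigm in young men, so include both estimates in your thesis.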